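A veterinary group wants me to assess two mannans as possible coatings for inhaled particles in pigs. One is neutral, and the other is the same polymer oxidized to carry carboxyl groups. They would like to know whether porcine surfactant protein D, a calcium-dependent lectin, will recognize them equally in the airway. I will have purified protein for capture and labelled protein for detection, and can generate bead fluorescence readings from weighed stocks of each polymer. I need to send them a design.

My first instinct is two curves in our standard buffer, but that would not tell me whether the difference belongs only to that buffer. In the human mannan-binding lectin sandwich, carboxylated mannan falls short of native. Taking calcium chloride from 5 mM up to 30 or 100 mM makes up part of the shortfall while native signal holds still.

I cannot simply carry that over. Capture with porcine surfactant protein D loses less signal on oxidation, and whether calcium changes its gap is an open question. I will have to find out.

First, I will put both polymers through our standard buffer and through 5, 30 and 100 mM calcium chloride in Tris-buffered saline with 0.1% Tween-20. I will add a condition at the airway's physiological calcium, since that is what the group is asking about. Every condition needs its own blanks and its own wash and detection solutions, so the calcium never changes midway.

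Second, I will titrate each polymer, beginning with 100 to 0.78 ng/mL and going lower if fluorescence is pinned at the top. A saturated neutral polymer could make me miss a change, so only unsaturated points go into the comparison.

Third, if the gap varies, I will run the 5 mM buffer with 75 mM more sodium chloride. It has the ionic strength of the 30 mM buffer, and the same recovery in both would point toward a general salt effect.

I must resist picking whichever buffer makes the coatings look most alike. The recovery is unexplained even for the human lectin, so I have no grounds for thinking high calcium is more faithful, and it might mask a loss that matters in the lung. I also need to say that these signals are not direct affinities.

If the gap is flat, I keep our buffer for routine work. If it varies, the group gets the complete series, described as buffer-dependent. Whichever happens, I will judge the coatings at airway calcium.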